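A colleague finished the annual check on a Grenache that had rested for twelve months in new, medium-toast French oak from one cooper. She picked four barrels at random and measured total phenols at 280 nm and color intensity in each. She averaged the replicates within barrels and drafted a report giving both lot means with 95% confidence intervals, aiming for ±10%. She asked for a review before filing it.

Her approach is sound. Year-old barrels can require sampling by the dozen when anthocyanins are estimated by subtracting sulfite-resistant color from total pigment color, because the small remainder magnifies variation. Neither of her measures involves that subtraction, and both typically have a between-barrel coefficient of variation near 3%.

With four barrels, the expected half-width is 3.18 × 3/√4, or about ±5%, comfortably inside her goal. Since 3% is only a starting estimate, she should keep the intervals calculated from her own four barrel means and file the report.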